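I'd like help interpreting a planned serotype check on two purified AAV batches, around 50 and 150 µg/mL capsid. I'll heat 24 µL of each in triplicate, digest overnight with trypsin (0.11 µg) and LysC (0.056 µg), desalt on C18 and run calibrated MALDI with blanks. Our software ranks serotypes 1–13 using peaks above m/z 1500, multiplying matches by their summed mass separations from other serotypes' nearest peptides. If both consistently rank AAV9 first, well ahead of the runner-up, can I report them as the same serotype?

Let's start with what goes into each tube. We have 1.2 and 3.6 µg of capsid, or roughly 20 and 60 pmol of capsid protein. That puts trypsin at about 1:11 and 1:33 by mass, and LysC at about 1:21 and 1:64, all reasonable for an overnight digest of heat-denatured material.

Could the threefold input difference change the call? We might lose weak diagnostic peaks in the dilute batch or gain stray matches in the concentrated one. But MALDI routinely detects well under a picomole of peptide, so we have room for desalting losses and spotting only a fraction. The blanks also reveal enzyme and background peaks. Input effects could shift the absolute scores, but they would be very unlikely to push different serotypes to the same clear winner.

Next we should consider the weighting, since one accidental match to a well-isolated mass could score heavily. That would matter in a close ranking based on very few peaks. Here it would have to recur across calibrated digests and outscore the true serotype's whole fingerprint. AAV9 has many distinguishing peptides, so a consistent, wide lead is much better explained by AAV9 itself.

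So yes, we can report both batches as the same serotype, AAV9, by peptide mass fingerprinting against serotypes 1–13, giving the matched diagnostic peptides and the margins over the runner-up. That identifies the predominant capsid type, without claiming complete sequence identity or excluding a minor admixture.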